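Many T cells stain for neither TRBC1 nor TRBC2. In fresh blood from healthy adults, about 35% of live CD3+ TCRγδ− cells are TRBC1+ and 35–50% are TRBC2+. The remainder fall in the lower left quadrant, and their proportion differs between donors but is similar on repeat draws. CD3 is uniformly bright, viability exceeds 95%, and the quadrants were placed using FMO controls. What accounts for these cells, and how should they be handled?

These are most likely understained TRBC2+ cells. Essentially every αβ T cell expresses one isoform, and your TRBC1 fraction is normal, whereas TRBC2 should be around 60–65%. Some TRBC2 clones, including SAM.2, can undercount, though this varies between laboratories, so test yours. FMOs define background but cannot rescue dim positives.

Stain one donor with TRBC2 alone, then with CD3, then with the full panel, comparing within the lymphocyte gate. If signal drops with additions, suspect antibody interference, and stain TRBC2 first or change the competing clone. If it is weak alone, retitrate or use another clone or a brighter conjugate, aiming for under about 3% double negatives. Check TCRαβ in a separate tube too, because poorly stained γδ cells could also produce a stable, donor-specific remainder.

Meanwhile, report these cells as unresolved and avoid TRBC2:TRBC1 ratios or normalizing to single positives, since both remain biased. If the gap persists and TRBC1 gives two clean peaks, report the TRBC1-negative αβ fraction as inferred TRBC2, in healthy samples only.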